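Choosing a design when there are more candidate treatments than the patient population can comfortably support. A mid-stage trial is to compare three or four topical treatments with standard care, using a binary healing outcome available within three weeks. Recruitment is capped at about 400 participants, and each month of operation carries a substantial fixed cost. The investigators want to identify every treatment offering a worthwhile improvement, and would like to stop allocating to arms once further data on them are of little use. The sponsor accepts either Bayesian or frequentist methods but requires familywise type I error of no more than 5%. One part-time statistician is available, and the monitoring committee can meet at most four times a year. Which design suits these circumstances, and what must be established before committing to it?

A multi-arm, multi-stage design with a shared control fits best. Use two or three interims at scheduled committee meetings, with Dunnett-type efficacy boundaries and non-binding futility rules (R's MAMS or rpact). Each arm stops on its own evidence, whereas pick-the-winner designs discard worthwhile treatments.

Before committing, establish:

- Whether power is adequate. Four treatments leave 80 per arm, giving 80% power only for improvements of roughly 23 percentage points, so three may be wiser.
- Whether simulated familywise error stays within 5% across plausible control rates and mixtures of effective arms.
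- Whether adaptation saves money, given recruitment speed and outcome lag. Dropping arms saves months only if total enrolment falls.

If recruitment outruns the meetings, use a fixed Dunnett design. A Bayesian decision-theoretic design weighs costs explicitly, but needs more statistical support. Its expected-loss dropping can inflate familywise error even at a fixed total size, probably by freezing lucky early estimates, so enlarge the first stage until simulated error meets 5% before tuning the stopping threshold.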